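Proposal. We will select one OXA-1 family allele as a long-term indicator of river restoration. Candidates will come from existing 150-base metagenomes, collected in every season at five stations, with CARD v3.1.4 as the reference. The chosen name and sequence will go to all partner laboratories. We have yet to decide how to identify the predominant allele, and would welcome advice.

Review. A seasonal fluke would make a poor indicator, but your year-round sampling guards against that.

I am more concerned about picking among near-identical references with reads much shorter than a gene. A simple tally works like a vote in which one candidate appears under several names: support is divided, and an alias may win.

Here the aliases are OXA-33 and OXA-140, which this release lists separately although both are incomplete copies of OXA-4. A top-hit tally could send your partners a truncated sequence with a misleading name. Choosing OXA-1 by reputation could send them the wrong allele.

Please specify that leading references will be aligned against the entire family, and that any contained in a longer allele will be merged with it. Treat that allele as provisional until assemblies from your own stations recover the complete gene and mapped reads support its distinguishing positions. Then circulate the full-length sequence, together with its family, allele name and the labels merged into it.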